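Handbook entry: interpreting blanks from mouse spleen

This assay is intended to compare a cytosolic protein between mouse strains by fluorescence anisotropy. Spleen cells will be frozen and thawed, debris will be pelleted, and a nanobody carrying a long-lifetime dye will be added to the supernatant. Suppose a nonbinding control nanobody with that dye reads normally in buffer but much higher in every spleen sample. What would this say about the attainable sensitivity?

It would not yet establish the limit. In HEK293T freeze-thaw lysate read with DAOTA nanobodies, spinning leaves background that a warm nuclease step reduces. Treat this as a risk to test in spleen.

1. Freeze-thaw 1.5 × 10^7 cells three times in 300 µL PBS (pH 7.2) with 5 mM MgCl2, Triton X-100 and protease inhibitors. Copying the established conditions makes the outcome easier to interpret.
2. Hold equal portions for 1.5 hours on ice, at 37 °C without enzyme, and at 37 °C with UltraNuclease (2 µL per 10^7 cells). Warming may help by itself.
3. Spin at 20,000 × g for 20 minutes at 4 °C to clear debris, then compare control-probe readings with buffer.
4. Locate the drop. One requiring enzyme implicates nucleic acids; equal warm drops implicate incubation. With none, investigate failed digestion, other sources of viscosity, optical background and nonspecific binding.
5. Confirm target survival, since losses would distort the strain comparison.
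6. If treatment helps, use it throughout and set the limit from treated, target-free lysate at the same concentration.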